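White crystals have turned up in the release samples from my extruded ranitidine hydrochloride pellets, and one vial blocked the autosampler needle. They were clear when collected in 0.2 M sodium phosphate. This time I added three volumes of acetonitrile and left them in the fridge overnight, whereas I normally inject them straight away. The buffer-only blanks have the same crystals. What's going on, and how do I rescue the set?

The crystals are almost certainly sodium phosphate, as the blanks indicate. It is poorly soluble in 75% acetonitrile, especially when cold. Your ranitidine is probably still dissolved, so the set should be recoverable.

1. Warm the capped vials to room temperature and vortex.
2. Transfer each entire sample, rinsing with water, and make up to five times its current volume. This gives 15% acetonitrile and 10 mM phosphate, a twentyfold dilution of the original. Check that it is clear and a single layer.
3. Put a known standard in release buffer through the same chilling and rescue. If recovery is about 98 to 102%, run the set against standards in matching diluent, protected from light.

If the peaks are too small, inject more. Analysing just the supernatant is riskier, because a small aqueous layer can separate and take ranitidine with it. Repeat the release test only if recovery fails.

Before running, remove the column and flush the needle, seat and loop with warm water, since organic wash will worsen the blockage. Sonicate the needle or seat in water if needed, and repeat any injections made after it blocked.

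Next time, inject directly as usual, or dilute with water before refrigerating, as 0.2 M phosphate can crystallise in the cold even without acetonitrile.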